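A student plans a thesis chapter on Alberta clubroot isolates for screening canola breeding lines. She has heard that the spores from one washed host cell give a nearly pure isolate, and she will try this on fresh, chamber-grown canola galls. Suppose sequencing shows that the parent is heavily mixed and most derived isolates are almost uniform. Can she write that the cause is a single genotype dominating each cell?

**What can she state outright?**

One washed cell's spores usually establish and give about 1% mixed SNP calls or less, even from a heavily mixed gall.

**Is her explanation certain?**

It is the likeliest one, but she sequences after seedling infection, which might itself thin out genotypes.

**What should she do?**

She should inoculate pots with single cells, equal numbers of bulk spores, and single spores, then compare establishment and purity. Equally pure bulk isolates would point toward narrowing during infection. Meanwhile, she should write "most likely", keep using cells, and genotype every isolate before screening.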